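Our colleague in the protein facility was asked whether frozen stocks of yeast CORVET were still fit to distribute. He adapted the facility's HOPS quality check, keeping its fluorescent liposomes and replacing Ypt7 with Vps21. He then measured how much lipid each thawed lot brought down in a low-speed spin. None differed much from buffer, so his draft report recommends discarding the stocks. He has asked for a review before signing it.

Most people would start as he did, by reusing the assay for a related complex, and would then purify fresh protein when it failed. Here that risks throwing away good stocks. HOPS tolerates the usual 1–2 mol% PI3P, but efficient tethering by CORVET takes about 10 mol%. Even a fresh lot could fail his test.

The essential correction is a dedicated liposome batch containing 10% long-chain PI3P by moles, with dilinoleoyl PC cut to 37.6% to make room. The balance is 18% dilinoleoyl PE, 18% soy PI, 8% ergosterol, 4.4% dilinoleoyl PS, 2% dilinoleoyl PA, and 1% each of diacylglycerol and fluorescent PE.

A facility may prefer a shorter or more oxidation-resistant formulation, but he should resist both. PI3P-rich vesicles still fail when the background is just dilinoleoyl PC/PE or is built from palmitoyl-oleoyl lipids. Loose packing appears to matter, along with other components that remain unidentified.

The revised procedure should read as follows.

1. Prepare 100 nm vesicles by extrusion.
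2. Add the GDI complex of prenylated Vps21 at a Rab-to-lipid ratio of 1:1,000, together with 20 mM EDTA and 1 mM GTP. After half an hour at 30 °C, add 25 mM magnesium chloride.
3. Test each lot at 100 nM against 0.17 mM lipid for ten minutes at 27 °C, including buffer-only and Rab-free controls.
4. Measure total fluorescence, centrifuge at 2,500 × g for five minutes, and measure the supernatant.
5. Report 1 − (supernatant / total) beside the control values.

This PI3P level has not been widely validated, so before adopting it he should titrate a fresh lot's response up to at least 10%, exchanging PC for PI3P mole for mole. He should not assume that it carries over to fusion assays or other species. The stocks should stay in the freezer until they have been retested.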